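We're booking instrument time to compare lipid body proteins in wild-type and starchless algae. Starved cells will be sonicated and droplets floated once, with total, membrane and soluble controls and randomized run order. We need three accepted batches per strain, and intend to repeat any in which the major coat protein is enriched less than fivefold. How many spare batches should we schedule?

Instrument drift would be most people's concern, but randomizing keeps it from systematically favouring either strain.

Your spare count really depends on that automatic acceptance rule. A criterion drawn from ideal examples will keep rejecting sound ones of a different kind. Nucleosome mappers see this when their standard fragment window excludes fragile particles, making occupied DNA look vacant.

Here the sound rejects would be usable crude batches. Their major coat protein can be abundant yet no more concentrated than in any control, perhaps because contaminants dilute it while residual droplets boost the controls. Nobody can give you a reliable failure rate, but you might repeat batches indefinitely, or retain only unrepresentative ones.

Change the rule, then book three batches per strain plus your normal allowance for accidents. Accept a batch when staining shows intact droplets and the coat protein ranks high in length-normalized counts. Its ratio should neither fail a batch nor set the cutoff for other proteins. For the comparison, let the most abundant 10% qualify as candidates even without enrichment, setting aside obvious contaminants. Keep them whether or not they are starvation-induced or have predicted anchors, and spend the saved time checking localization.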